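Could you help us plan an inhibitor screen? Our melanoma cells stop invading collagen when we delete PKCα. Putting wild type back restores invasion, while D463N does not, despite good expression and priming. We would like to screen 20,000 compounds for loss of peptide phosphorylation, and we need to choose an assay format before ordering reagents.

The standard move is to screen against catalysis now, but your single mutant has not shown that invasion needs it. Although primed, D463N has over 1,000-fold weaker ATP binding and may lack non-catalytic functions. D463H, just as inactive, reproduces or exaggerates wild-type behavior.

First titrate ATP binding for both and compare invasion at endogenous levels, including wild type and vector. Reports conflict, so your own cells must decide. If both fail while D463H is regulated normally, proceed. If either rescues, consider screening for invasion or degradation instead, remembering that D463H could bypass a normal requirement.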